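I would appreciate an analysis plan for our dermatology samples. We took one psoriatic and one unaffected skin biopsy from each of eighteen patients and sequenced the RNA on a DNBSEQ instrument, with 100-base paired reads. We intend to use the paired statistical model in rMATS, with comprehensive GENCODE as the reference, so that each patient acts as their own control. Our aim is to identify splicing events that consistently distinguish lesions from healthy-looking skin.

Keep the pairing, but add a check that the events exist. Whatever the instrument or statistical model, rMATS takes its templates from the annotation. GENCODE isoforms missing from skin can enlarge your list considerably, contributing true events alongside absent structures. Counts assigned to a false structure can shift consistently in every patient, so a stringent P threshold will leave some behind.

1. Analyze one set of alignments twice, with GENCODE and with isoforms supported in either biopsy type. Avoid severe pruning.
2. Compare events by coordinates, allowing reversed path labels. Flag those unique to GENCODE for review, as some will be genuine.
3. Put most of your effort into confirming each path individually, using long reads or independent skin transcript evidence. Otherwise, pool lesional and unaffected reads and require split reads at every defining junction. Summed inclusion counts cannot show that both inclusion junctions are present.
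4. Report the unsupported share of significant calls for each annotation at several read minimums.

This screen has not been validated, so test your leading events by RT-PCR.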